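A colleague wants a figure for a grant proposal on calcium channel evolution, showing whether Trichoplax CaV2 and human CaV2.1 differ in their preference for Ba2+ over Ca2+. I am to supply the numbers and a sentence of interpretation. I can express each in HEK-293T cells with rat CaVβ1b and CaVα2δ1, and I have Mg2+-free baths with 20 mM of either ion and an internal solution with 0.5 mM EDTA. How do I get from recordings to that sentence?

Each bar in this figure will be one peak current divided by another, and each peak will come from somewhere in a sequence of depolarizations. The quotient is only useful if position in that sequence does not matter. For Trichoplax CaV2 it does matter. The Ca2+ response holds up, while the Ba2+ response dwindles pulse by pulse, even with a full minute of rest. Taking values from routine current-voltage runs would build my sweep order into an evolutionary argument.

So the work has to go as follows.

1. I will set the holding potential to -100 mV and the rest between sweeps to 30 s.
2. I will place a 50 ms step to -200 mV immediately ahead of every test pulse, including the very first. This is the essential part, because it stops the dwindling.
3. I will apply it to all four combinations of channel and ion. Human CaV2.1 appears unaffected by it in either ion, as does the Trichoplax channel in Ca2+, but the bars should come from one protocol.
4. I will read the peaks at +10 mV and calculate Ba2+ current divided by Ca2+ current for each channel.
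5. I will put the prepulse settings in the figure legend.

My colleague needs to know that steadying the current also lowers it. Without a prepulse, the Trichoplax Ba2+ current begins at around fourfold the Ca2+ current. With one, it stays near one and a half fold. That gap could change how different the two species look.

The word "preference" also goes too far, since neither value is established as the true measure of permeation. My sentence will compare the channels' relative peak currents at +10 mV after a 50 ms prepulse to -200 mV, and I will label the axis accordingly.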